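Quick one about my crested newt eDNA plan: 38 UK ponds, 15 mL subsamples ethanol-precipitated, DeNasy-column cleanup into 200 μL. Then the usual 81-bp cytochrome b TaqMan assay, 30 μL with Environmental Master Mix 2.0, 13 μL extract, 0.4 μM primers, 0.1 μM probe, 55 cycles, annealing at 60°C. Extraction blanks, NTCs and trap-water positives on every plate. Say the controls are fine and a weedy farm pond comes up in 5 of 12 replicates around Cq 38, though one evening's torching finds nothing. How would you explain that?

If this detection were wrong despite good controls, the cause would have to be something in the pond sample that the blanks never met. One candidate is DNA from other organisms, since 13 μL of extract brings in plenty and 55 cycles allows time for mispriming. However, a TaqMan signal needs both primers and the probe to bind the same short product. This assay discriminates against the other native newts, and 60°C is stringent, so five proper amplification curves from unrelated DNA are unlikely. That much extract is more likely to cause some inhibition, which would delay or lose true positives.

The other candidate is real newt DNA carried between ponds on boots or sampling kit, which extraction blanks and NTCs cannot see. It wouldn't take much to give this signal, but with fresh kit at each pond and sampling from the bank it is much less likely than resident newts. It would become a serious suspect only if equipment had been shared with an occupied pond or the trap water.

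The numbers fit scarce target. Seven negatives out of twelve implies roughly 0.5 amplifiable copies per reaction, or about eight in the whole extract. At that level, chance decides which wells receive a molecule, and a Cq around 38 is reasonable for one or two copies. Meanwhile, torching easily misses a few animals in dense weed, especially on a single evening.

The likeliest explanation is that crested newts are present, or were very recently, and the torching missed them. Record the pond as eDNA positive at 5 of 12, without inferring population size from that score. If you need to confirm breeding or estimate numbers, follow up in season with egg searches and repeated bottle trapping.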